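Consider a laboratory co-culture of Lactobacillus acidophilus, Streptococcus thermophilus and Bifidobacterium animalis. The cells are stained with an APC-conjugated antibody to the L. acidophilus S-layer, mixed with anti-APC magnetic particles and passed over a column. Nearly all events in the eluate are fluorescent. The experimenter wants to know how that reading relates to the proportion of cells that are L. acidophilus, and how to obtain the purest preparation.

A magnet retains whole particles, including any unlabelled cells stuck to a labelled one. Suppose it retains T target cells, an average of a attached foreign cells per target, and F free foreign cells. Then purity is T / (T + aT + F).

Washing reduces F but leaves a unchanged, so purity cannot exceed 1 / (1 + a), even with a perfectly specific antibody. Cytometry hides this ceiling because each mixed clump registers as one fluorescent event.

To lower a, we must break the attachments. They appear to involve surface proteins, which suggests a protease. It should act after labelling, so that the antibody meets intact antigen, and before separation, so that freed cells wash away.

Hence, bind antibody and beads, wash out inhibitory serum, incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, and then run the column.

The argument requires T to hold steady. Fluorescence and capture can survive this exposure, but that is not established across antigens. Compare recovery with and without digestion, shorten it if T falls, and assess purity by plating and sequencing.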